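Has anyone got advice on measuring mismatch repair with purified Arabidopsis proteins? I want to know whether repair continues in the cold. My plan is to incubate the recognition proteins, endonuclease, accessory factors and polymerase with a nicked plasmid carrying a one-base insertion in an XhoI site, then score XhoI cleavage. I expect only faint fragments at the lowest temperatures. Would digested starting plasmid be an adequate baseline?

Add a reaction at every temperature that contains everything except polymerase. Starting plasmid has never met your endonuclease, so it cannot tell you whether nicked but unrepaired molecules get cut.

The reason to check comes from PstI. At a site carrying an extra thymine, it nicks the insertion-free strand, and most nicks within five nucleotides on the opposite strand then allow a full break. This mimics repair in budding yeast reactions with magnesium and manganese and no Exo1 or Rad27. It doesn't establish that XhoI and plant proteins behave similarly, but even a little such cutting would matter for your cold samples.

Keep the other proteins, nucleotides and metals identical within each pair, since removing a factor needed for nicking could give false reassurance. Linearize and digest both samples, calculate 100 × fragments / (fragments + full-length linear DNA), and plot both raw series against temperature. Where the control is clean, score as you planned.

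Conclude that repair continues in the cold only if adding polymerase clearly increases cleavage at that temperature.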